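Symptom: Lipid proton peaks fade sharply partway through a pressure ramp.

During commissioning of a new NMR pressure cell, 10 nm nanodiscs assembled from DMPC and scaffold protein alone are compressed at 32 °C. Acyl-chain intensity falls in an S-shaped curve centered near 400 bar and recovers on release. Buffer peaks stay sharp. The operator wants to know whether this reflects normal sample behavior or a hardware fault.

Diagnosis: Compare the drop with the expected gelation pressure, first checking what the discs contain. A protein spanning the bilayer keeps neighboring lipids disordered and can raise that pressure by hundreds of bar, making the usual phase diagram misleading. This preparation has only lipid and the scaffold around its rim. Standard empty-disc values are therefore appropriate, with no added offset.

Multiply the distance above the melting temperature by about 60 bar/°C. For DMPC discs melting near 25 °C, this gives 60 × (32 − 25) ≈ 420 bar, in agreement with the observed drop. Gelled chains move slowly, so their lines broaden and lose height. Sharp buffer peaks argue against poor shimming, and recovery on decompression argues against sample loss.

Action: Record the discs as mostly fluid below about 400 bar and mostly gel above it, and continue commissioning. Allow 15 minutes of equilibration per step. If confirmation is needed, repeat at 35 °C, where the midpoint should rise to about 600 bar. This symptom calls for no repair.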